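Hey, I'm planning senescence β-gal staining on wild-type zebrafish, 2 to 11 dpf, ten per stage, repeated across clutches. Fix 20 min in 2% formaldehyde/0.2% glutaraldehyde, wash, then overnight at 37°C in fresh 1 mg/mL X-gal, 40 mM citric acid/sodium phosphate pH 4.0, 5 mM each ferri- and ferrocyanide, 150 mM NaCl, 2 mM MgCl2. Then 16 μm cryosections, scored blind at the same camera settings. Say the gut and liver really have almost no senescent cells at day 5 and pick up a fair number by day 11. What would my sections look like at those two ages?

I'm picturing a healthy enterocyte or hepatocyte at day 5. It is full of lysosomes carrying ordinary β-galactosidase. Twenty minutes of mild fixation kills the cell but leaves much of that enzyme active, and its lysosomes can no longer set their own pH. It then sits overnight with abundant X-gal at pH 4.0, around the enzyme's optimum, so it turns blue whether or not it was senescent.

That matters because the senescence assay relies on pH 6.0, where the enzyme works poorly and mainly cells with an expanded lysosomal compartment stain. At pH 4.0, I'm running the usual positive control. I also wonder about dye trapped in the gut lumen, but sections should distinguish that from cytoplasmic staining, so it worries me much less.

I'd therefore expect widespread blue gut and liver at both day 5 and day 11, probably strongest in the lysosome-rich intestine. Day 11 might differ through growth, feeding or reagent penetration, but the new senescent cells would be lost in the background. I'd switch to pH 6.0, keeping a few pH 4.0 siblings as controls. Since larval gut can stain even at pH 6.0, I'd back up any increase with p21 expression and loss of EdU incorporation.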